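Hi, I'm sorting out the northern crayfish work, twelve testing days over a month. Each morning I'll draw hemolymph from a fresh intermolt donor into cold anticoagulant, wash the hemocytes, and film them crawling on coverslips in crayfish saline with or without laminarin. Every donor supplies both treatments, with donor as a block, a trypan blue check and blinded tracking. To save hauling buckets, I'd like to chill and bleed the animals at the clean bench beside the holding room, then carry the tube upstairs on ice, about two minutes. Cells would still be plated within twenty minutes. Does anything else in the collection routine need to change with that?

The camera will record how hemocytes move on glass, and the difference between coverslips is meant to show their response to laminarin. For that to hold, the cells have to arrive alive, unclotted and not already so activated that the stimulus adds nothing. Moving the bleed downstairs matters only if it alters those things or the condition of later donors.

I'll take the journey first. Crayfish hemocytes clot and degranulate readily, particularly when warm, but these will already be in cold anticoagulant and on ice. Two minutes of walking is mild handling next to the wash that follows, and the twenty-minute limit to plating is unchanged. The donors are also spared a ride in a sloshing bucket, which should, if anything, leave them less disturbed.

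Contamination deserves a thought, because stray microbial glucans or endotoxin could stimulate the control cells and shrink the contrast. Trypan blue would miss that, since an activated cell can still exclude dye. But the hemolymph is drawn at a clean bench, travels in a tube and is washed before use. I see no new exposure there compared with bleeding the same wet animal upstairs.

The step most taken for granted is that a donor on day twelve resembles one on day one. Crayfish respond to alarm cues in the hemolymph of injured neighbors, so a month of bleeding near the stock could conceivably affect the animals still waiting. Those cues travel through water, though. The bench is outside the holding room, and nothing in the proposed move puts hemolymph or chilling water into the tanks. Being nearby does not supply a route. Each donor is also fresh, so earlier bleeds cannot have changed its hemocyte population.

What remains is ordinary variation among animals and mornings. Both treatments come from the same draw and share the same trip, so blocking by donor handles baseline differences, while blinding protects the tracking.

Nothing else in the routine needs to change. Chill and bleed at the downstairs bench, and carry the tube up on ice.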